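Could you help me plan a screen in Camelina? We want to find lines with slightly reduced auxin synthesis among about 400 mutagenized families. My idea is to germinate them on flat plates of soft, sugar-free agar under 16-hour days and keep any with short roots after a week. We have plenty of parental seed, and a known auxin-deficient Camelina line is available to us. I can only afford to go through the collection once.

Run a pilot first, because root length on flat plates can miss a mild shortage. Arabidopsis wei8-1 has near-normal lengths there in constant light, yet its gravitropism fails badly and its meristems degenerate on upright, firmer plates after a dark-to-light shift. The extra severity could come from orientation, agar firmness or both, with no clear favourite, so copy both.

1. Pour 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, pH 6.0.
2. Sow the parent beside your deficient line, chill for three days at 4 °C, and give two hours of light.
3. Grow vertically at 22 °C for three dark days, then four in continuous light.
4. Score downward base-to-tip distance divided by root length, and the fraction of degenerated meristems after propidium iodide staining.

Camelina may respond differently, as may seedlings without sugar or under day/night cycles, so pilot the exact conditions you intend to use. Plan to confirm hits by auxin measurement or rescue, since transport and signaling mutants can look alike. Commit the 400 families only once your two controls separate clearly.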